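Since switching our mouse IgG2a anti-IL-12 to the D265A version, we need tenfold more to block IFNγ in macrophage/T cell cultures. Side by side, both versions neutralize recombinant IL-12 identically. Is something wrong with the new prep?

Probably not, given the identical neutralization. IL-12 secreted continuously beside T cells is likely harder to block than IL-12 premixed with antibody. Your original probably offset that by binding macrophage Fcγ receptors, catching IL-12 right where it emerges and clearing it. D265A largely removes that binding, so needing tenfold more is plausible, though the cause needs checking in your cultures. Fc engagement can also lower IL-12 production and raise IL-10.

Titrate both versions with Fc receptors blocked, or compare an F(ab')2 of the original at equal molarity. Either should shift the original toward D265A. Remember that 2.4G2 alone won't reliably block FcγRI (CD64) or FcγRIV, which both bind IgG2a. Include matched isotypes, and measure Il12b mRNA and IL-10 to spot altered production. Check endotoxin and aggregates if the gap persists.

If you want neutralization without Fc effects, keep D265A and use the higher dose.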